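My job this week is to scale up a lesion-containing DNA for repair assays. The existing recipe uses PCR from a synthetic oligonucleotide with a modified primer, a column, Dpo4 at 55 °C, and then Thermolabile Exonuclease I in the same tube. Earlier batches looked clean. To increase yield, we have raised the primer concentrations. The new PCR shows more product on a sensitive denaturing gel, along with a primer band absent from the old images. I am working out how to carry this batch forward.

A band like this arises when PCR ends before using up its primers, and a column does not necessarily remove the surplus. The old batches probably worked because essentially none remained. Now, cooling to 37 °C would allow short primer-to-primer matches that Dpo4 could extend. The nuclease might not get there in time, and it cannot clear double-stranded dimers afterward.

I am therefore amending the recipe: unless primers are undetectable, a column must directly follow bypass. That eliminates the dNTPs and the polymerase, which would withstand brief heating. After adjusting to 1X ThermoPol, I'll use 0.5 µl of nuclease per 100 µl at 37 °C for 4 minutes. I'll ice the sample while the block warms, inactivate at 80 °C for 1 minute, and repurify with two washes.

I cannot predict how much dimer the old route would give, because the effect has only been described qualitatively. Native and denaturing lanes from either side of digestion will tell me whether anything new has formed between primer and product. If so, that batch needs gel purification.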